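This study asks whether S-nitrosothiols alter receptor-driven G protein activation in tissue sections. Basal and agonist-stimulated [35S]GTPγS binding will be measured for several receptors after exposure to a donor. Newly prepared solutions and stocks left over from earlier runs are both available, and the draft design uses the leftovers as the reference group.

Leftover stock will be analyzed as a separate treatment against untreated and pH-matched vehicle sections, across receptors including adenosine A1. Aged S-nitrosocysteine can nearly eliminate responses in brain sections, so using it as the reference could distort an effect's size and direction. Evidence for other donors and tissues is lacking, and we will accept a stock as a control only after showing it inactive. Specificity will rest on reversal by 1 mM dithiothreitol during labeling and on agreement between several fresh S-nitrosothiols, compared with nitroprusside and 8-bromo-cGMP.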